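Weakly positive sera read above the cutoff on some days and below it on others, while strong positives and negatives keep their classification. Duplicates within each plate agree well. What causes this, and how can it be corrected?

This is most likely ordinary variation between runs, which changes the classification only of samples near the cutoff. Duplicates share the same day's conditions, so they cannot reveal it. Three sources are worth checking, likeliest first.

- Incubation time and temperature shift the signal, which matters most with a fixed OD cutoff. Warm reagents for 30 minutes, time the substrate step exactly, and express results as a ratio to a calibrator run in triplicate on every plate.
- The cutoff itself may wander if calculated from a few negative wells each day. Establish it once from a large negative panel and tie it to that calibrator.
- Reagents may vary through ageing, lot changes or pipetting tiny conjugate volumes. Keep to one lot, dilute freshly from at least 10 µL of stock, and freeze controls as single-use aliquots.

To tell these apart, plot the cutoff and control ODs from your last 20 runs. Controls moving together suggest run conditions, a jumping cutoff with steady positives implicates the calculation, and a step or drift points to reagents.

Some crossing will always remain, so define an equivocal zone of about two between-run standard deviations around the cutoff, often 10 to 20%, measured with a weak positive pool. Repeat samples in that zone, and resolve persistent ones with another method or a new draw two to four weeks later.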